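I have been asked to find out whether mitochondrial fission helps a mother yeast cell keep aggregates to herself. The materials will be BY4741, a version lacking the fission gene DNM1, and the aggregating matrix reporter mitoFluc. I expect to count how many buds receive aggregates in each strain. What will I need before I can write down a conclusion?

I need pictures of the mitochondria first. In this background, dnm1Δ leaves mitoFluc aggregates mostly in nets, and fewer buds get them, which would tempt me to dismiss fission. Yet dnm1Δ fzo1Δ, which also lacks a fusion gene, stays tubular and gives aggregates to more buds than wild type. I can't assume that nets explain the gap, since the second deletion could matter in itself. If my marker shows nets, I will add that double mutant, report both mutants, and ascribe its poorer retention to losing fission and fusion together.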